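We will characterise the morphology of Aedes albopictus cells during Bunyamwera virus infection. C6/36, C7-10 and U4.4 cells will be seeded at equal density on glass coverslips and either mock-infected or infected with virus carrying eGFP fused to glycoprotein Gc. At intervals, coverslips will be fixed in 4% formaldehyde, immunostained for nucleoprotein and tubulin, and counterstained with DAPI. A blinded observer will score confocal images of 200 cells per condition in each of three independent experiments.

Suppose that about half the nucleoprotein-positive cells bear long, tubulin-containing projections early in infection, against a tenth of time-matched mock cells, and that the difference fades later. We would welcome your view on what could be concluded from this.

Let's start with what we are comparing: nucleoprotein-positive cells on one coverslip against all cells on another. Could the virus simply prefer cells that already have projections? If a tenth of cells have them, selection alone can give us half among the positives only when no more than about a fifth of the culture is positive, and only with a strong preference. That is unlikely in a well-infected culture, and our images can settle it. Selection would leave the overall frequency at a tenth, while induction would raise it.

Next, could we just see projections better in infected cells, because viral proteins light them up? That would matter if we scored them using eGFP or nucleoprotein. But both groups have the same tubulin stain and fixation, so scoring in that channel removes the advantage. Ordinary look-alikes, such as bridges between dividing cells, would have to account for an extra two-fifths of all infected cells, which is implausible.

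Then we have the fading. Cultures get crowded, and crowding can hide or suppress long processes. Time-matched mocks help, although infected cells may grow at a different rate. This cannot readily explain the early fivefold excess from equal seeding, but it could contribute to its disappearance. We should check that the infected frequency really falls, and whether it does so in areas that remain open. Fixed samples also can't tell us whether individual cells retract their projections or are outnumbered by cells without them.

So, for each line in which the pattern holds, we can conclude that infection with this tagged virus brings an early, transient increase in cells bearing long, microtubule-containing projections, of about fivefold or 40 percentage points. The natural reading is that infection remodels cell shape. Whether the projections carry virus between cells, or their loss is tied to the onset of persistence, would need live imaging and functional experiments.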